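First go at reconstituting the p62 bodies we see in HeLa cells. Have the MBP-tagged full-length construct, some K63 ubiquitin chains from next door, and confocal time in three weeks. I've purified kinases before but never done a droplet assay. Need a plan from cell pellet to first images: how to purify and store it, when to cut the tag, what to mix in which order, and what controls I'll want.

Keep MBP on until the assay, then cleave it and trigger condensation with ubiquitin. Check the chains now: you want at least four ubiquitins, preferably longer.

1. In week one, lyse in 50 mM HEPES pH 7.5, 500 mM NaCl and 1 mM TCEP with protease inhibitors and nuclease. Avoid EDTA, since p62 binds zinc.

2. Purify on amylose, elute with 10 mM maltose, and run Superose 6 in 300 mM NaCl. Expect early elution because p62 oligomerises. Concentrate gently to about 50 µM and snap-freeze single-use aliquots.

3. In week two, dye-label a little for a 5% spike. Test cleavage by gel, starting with 1:20 protease by mass for an hour at room temperature. If it precipitates, cleave with chains already present.

4. Spin thawed protein for 10 minutes. Mix buffer, p62 and protease, allow cleavage, then add chains last. Try 2, 5 and 10 µM p62 against 1, 3 and 10 µM chains, at 150 mM final NaCl in 20 µl.

5. Image in BSA-blocked glass wells at 5, 30 and 60 minutes, piloting on any fluorescence microscope before your booking.

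Include each component alone, uncleaved p62 with chains, and monoubiquitin at equal mass. Expect rounded clusters with slow fusion and little p62 FRAP recovery. If nothing forms, try longer chains, 2 to 5% PEG, or the tighter-binding S403E mutant.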